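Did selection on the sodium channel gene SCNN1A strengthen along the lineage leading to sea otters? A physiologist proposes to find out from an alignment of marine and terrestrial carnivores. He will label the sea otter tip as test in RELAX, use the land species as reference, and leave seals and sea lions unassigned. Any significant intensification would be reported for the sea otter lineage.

Substitutions accumulate along each branch under some distribution of dN/dS values. RELAX models the test distribution by raising the reference values to a common power, K. If several subclades contribute, their histories are compressed into that number, and one's relaxation can disappear behind another's intensification. This test set contains a single tip, so no subclades are combined. He should therefore compare 2(lnL with K free − lnL with K = 1) with a chi-squared distribution on one degree of freedom and, if it is significant with K above 1, report intensification on that branch.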